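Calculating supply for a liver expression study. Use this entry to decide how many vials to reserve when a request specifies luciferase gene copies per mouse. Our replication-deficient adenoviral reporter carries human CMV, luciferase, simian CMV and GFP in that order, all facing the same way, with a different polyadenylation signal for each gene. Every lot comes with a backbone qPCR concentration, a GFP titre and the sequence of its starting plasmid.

Luciferase sits between two related promoters. Although they share just 61% or so of their sequence, they can recombine and leave hardly any luciferase genes by the third passage. Backbone counts and GFP titres include the deleted genomes.

1. Extract DNA from the purified lot being issued, because the plasmid can stay intact while the virus changes.

2. Digest it beside the plasmid, using enzymes that release luciferase and distinguish the predicted hybrid-promoter product. Extra bands and a disproportionately weak luciferase band reveal deletion.

3. Quantify luciferase and backbone in both DNAs. Calculate F = (luciferase/backbone in virus)/(luciferase/backbone in plasmid). Measure every lot, since the sparse evidence supplies no standard loss rate.

4. Divide the total requested copies by F times the backbone copies per vial. Treat this vial count as a minimum, because a genome can retain the PCR target without being intact.

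5. If loss is substantial, rebuild before supplying the study, since extra volume also adds viral load. Replace simian CMV with the unrelated EF1α promoter, keep distinct polyadenylation signals, and verify the replacement.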